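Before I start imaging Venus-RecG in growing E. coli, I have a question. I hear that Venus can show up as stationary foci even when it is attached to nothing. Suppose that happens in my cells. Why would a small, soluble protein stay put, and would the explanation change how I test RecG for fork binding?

The reason is still unsettled. Expressing Venus from the recG promoter is enough to give apparently immobile foci in roughly three cells in ten, compared with under one in a hundred untagged, and RecG isn't required. Other labs' results are mixed, so see what your microscope gives.

You can control for it without a mechanism. Delete the recG coding sequence from your fusion, keep the expression signals, and confirm comparable brightness. Score both strains and non-replicating fusion cells blind, under identical settings, at least three times. Accept fork binding only when the growing fusion surpasses both controls beyond replicate scatter.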